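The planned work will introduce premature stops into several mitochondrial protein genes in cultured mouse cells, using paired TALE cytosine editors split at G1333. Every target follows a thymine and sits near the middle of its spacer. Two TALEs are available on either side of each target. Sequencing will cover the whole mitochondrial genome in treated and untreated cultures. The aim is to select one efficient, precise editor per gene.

Targets will first be classified by strand. Tryptophan stops edit the noncoding strand and glutamine stops edit the coding strand, which is the light strand except in ND6.

The default construct will carry G1333-C on the TALE recognizing the strand opposite the cytosine, with G1333-N on the TALE recognizing the cytosine's own strand. Arbitrary assignment would confound site quality with the enzyme's strand preference and could eliminate usable targets.

The primary comparison will be target editing by the default and its reciprocal in sorted cells at day seven. We will report this for each site, because existing support is limited to one cell line and mainly heavy-strand targets. All four pairings will then be ranked in the better orientation, with penalties for off-target sites exceeding 5% heteroplasmy.

Precision will be the treated mean C-to-T frequency at non-target positions divided by the untreated mean. Editors with high ratios will be rebuilt for lower expression using a 3′ hammerhead ribozyme, T2A linkage or both. We will aim for a ratio near one and reassess target editing before selection.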